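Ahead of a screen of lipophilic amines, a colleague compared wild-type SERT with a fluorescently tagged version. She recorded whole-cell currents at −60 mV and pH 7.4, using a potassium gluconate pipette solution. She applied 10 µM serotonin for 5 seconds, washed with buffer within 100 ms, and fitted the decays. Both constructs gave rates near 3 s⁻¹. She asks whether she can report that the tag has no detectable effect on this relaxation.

Fitting one exponential to each buffer washout is the usual first choice, and it serves her purpose. That reading fails when a lipophilic base loads the cell by diffusion, then escapes and restarts transport. In that case, one records at pH 5.5 throughout and switches straight into 100 µM cocaine, because rebinding can mimic slow release even in acid.

Her only substrate, however, was serotonin. It is too polar to build a meaningful passive reservoir during such a brief exposure at this concentration. The amines awaiting screening never touched these cells, so nothing needs repeating.

She should compare the per-cell rates, give the difference with a confidence interval, and state her ionic conditions. The rate reflects the potassium-dependent return of the transporter, so she should avoid calling it serotonin's off-rate. Provided the interval is reasonably narrow, her conclusion stands.

Reports on the amine artifact differ among laboratories, and she should test for it when the screen begins. For the present comparison, an ordinary look at the fit residuals is enough.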